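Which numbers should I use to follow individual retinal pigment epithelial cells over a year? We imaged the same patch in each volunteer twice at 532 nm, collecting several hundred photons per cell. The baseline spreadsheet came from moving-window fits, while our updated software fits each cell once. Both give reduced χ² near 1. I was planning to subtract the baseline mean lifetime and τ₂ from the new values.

Reanalyze the baseline exactly like the follow-up, summing raw photons within each cell before fitting. Such pooling tends to lengthen mean lifetimes in faint retinal data, perhaps by capturing the slow tail, so your subtraction could mimic aging despite good χ².

Not every lab finds the same shift. Measure yours by subtracting old from new baseline values, and recheck if counts or estimators change.

Single-cell τ₂ repeats poorly even after pooling. Instead, track each histogram's phasor, g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t), where ω is 2π times the laser repetition rate.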